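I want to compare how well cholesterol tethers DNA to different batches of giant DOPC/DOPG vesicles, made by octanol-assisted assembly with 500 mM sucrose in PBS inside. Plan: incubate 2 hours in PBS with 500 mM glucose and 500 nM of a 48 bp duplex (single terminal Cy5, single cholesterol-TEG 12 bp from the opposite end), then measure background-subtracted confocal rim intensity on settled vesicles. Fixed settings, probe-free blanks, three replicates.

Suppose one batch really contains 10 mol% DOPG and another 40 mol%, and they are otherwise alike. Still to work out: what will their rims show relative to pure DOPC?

I start with what the duplex meets when its cholesterol inserts. DOPG makes the surface negative, and although PBS screens charge over about 0.8 nm, the short TEG linker holds several phosphates within a nanometre or so of the headgroups. An anchor 12 bp in from the end also favours a duplex lying near the surface. I roughly estimate surface potentials of −20 mV at 10% DOPG and −60 mV at 40%, enough to cost some binding energy without cancelling the strong drive for cholesterol insertion.

Could Cy5 be a second anchor? Cyanine dyes can associate with bilayers, but to distort this comparison one dye would have to hold a duplex carrying nearly a hundred negative charges about as well as cholesterol does. At 500 nM that is very unlikely, especially on anionic membranes. Probe-free blanks wouldn't reveal it, but I expect a cholesterol-free duplex would give almost no rim.

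I also wonder about residual octanol and any poloxamer used during assembly, since these could alter packing or access to the surface. They would have to differ substantially between batches to overturn the charge effect, and these batches are otherwise alike. I would simply avoid octanol pockets when measuring. The sugars are uncharged and approximately osmotically balanced, so they settle the vesicles without appreciably changing the screening.

I therefore expect pure DOPC to have the brightest rims, 10% DOPG to be modestly dimmer, and 40% DOPG to be clearly the dimmest, reflecting less tethered DNA. The decrease needn't be proportional to DOPG content, and crowding at high coverage may narrow the gap between DOPC and 10%. The plan should show this ordering as it stands.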